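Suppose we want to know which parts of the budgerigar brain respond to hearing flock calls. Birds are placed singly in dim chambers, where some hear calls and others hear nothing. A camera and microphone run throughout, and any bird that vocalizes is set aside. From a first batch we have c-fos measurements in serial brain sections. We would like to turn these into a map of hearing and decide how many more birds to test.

Begin with how the signal arises. Expression accumulates from recent neural activity, including activity associated with movement. Because expression can saturate, a reasonable working model for one region is

log(expression) = a + b × log(1 + M) + c × P,

where M counts movements and P is 1 for playback and 0 for silence. Subtracting the group means gives

difference in mean log(expression) = c + b × D,

where D is the group difference in mean log(1 + M). We want c. If calls provoke movement, D is positive, and a movement area looks auditory even when c is zero. Neither darkness nor excluding vocalizers ensures that D vanishes. Selecting still birds brings it near zero, and the procedure follows.

1. Measure M by counting steps, hops and wing movements, blind to treatment, over the session and preceding hour.

2. Derive a cutoff from resting controls without reference to expression. Admit only awake, silent birds below it. Apply it to controls too, because their rustling stimulates hearing.

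3. If a fraction p qualifies, testing N birds leaves about Np, so retaining n requires N = n/p. Losing half doubles the requirement. That rate is only a loose guide from zebra finches, so estimate p from the budgerigar recordings.

4. Measure vocal nuclei and adjoining areas separately, since b and c can change over tiny distances.

5. Process movers separately, ideally adding birds that move without playback. Plot expression against M and fit the model, which separates b from c only if the groups overlap in movement.

6. Recheck the video if supposedly still birds show induction in the anterior striatum or cerebellar lobule VI.

A region is hearing-responsive if still listeners exceed still controls. Both b and c can be positive, so do not erase every movement area. Report exclusions, because selection may favor less responsive birds.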